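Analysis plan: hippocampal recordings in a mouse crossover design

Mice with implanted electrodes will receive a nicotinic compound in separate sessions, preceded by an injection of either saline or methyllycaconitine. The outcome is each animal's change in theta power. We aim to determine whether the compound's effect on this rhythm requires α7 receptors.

Matching responses across sessions arise either when α7 is unnecessary or when too little antagonist reaches it. Systemic methyllycaconitine may occupy under a fifth of brain sites at 10 mg/kg, so we will classify unchanged responses as inconclusive, however precise.

Because that estimate is uncertain and published findings are inconsistent, we will measure occupancy in identically dosed mice as the percentage loss of specific forebrain α7 radioligand binding relative to vehicle. The primary contrast will use a blocker confirmed to approach saturation, provisionally subcutaneous NS-6740 at 10 mg/kg, with blocker-alone and reference-agonist sessions.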